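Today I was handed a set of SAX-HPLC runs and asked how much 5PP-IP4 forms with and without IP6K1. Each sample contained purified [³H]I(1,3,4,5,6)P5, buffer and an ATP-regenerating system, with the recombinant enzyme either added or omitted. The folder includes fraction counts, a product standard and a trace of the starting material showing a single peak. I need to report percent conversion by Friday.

When would this peak mislead me? In labeled cell extracts, it can be largely IP6K-dependent yet include an unidentified remnant that survives complete knockout. There I would need a knockout correction, keeping the rising, earlier IP5 peak out of my window.

These tubes, however, started with one pure labeled compound and contain no cellular metabolites to supply that remnant. Ordinary integration is appropriate. I will match the product to the standard, subtract the no-enzyme blank, divide by total recovered counts and multiply by 100 to get conversion.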